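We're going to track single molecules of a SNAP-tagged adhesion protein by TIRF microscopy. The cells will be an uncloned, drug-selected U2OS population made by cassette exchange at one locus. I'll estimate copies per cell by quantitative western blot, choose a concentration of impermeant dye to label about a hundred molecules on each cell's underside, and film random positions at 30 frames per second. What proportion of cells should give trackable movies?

You're asking how many individuals fall inside a window, using a measurement that blends them all. A mean can sit in the middle of that window while most individuals fall on either side, and selection for a different property doesn't exclude this.

The blot supplies your mean, and the window lies between too few spots and overlapping ones. With wide variation, a uniform model would overstate your yield. You might blame empty cells on poor labelling and add dye, making the crowded ones worse.

Integration at one locus, even with drug selection, is no assurance of even expression. Some Flp-In receptor pools contain everything from apparently blank cells to very strong expressers. That rests on sparse evidence and has no established mechanism, so it is only a reason to check your adhesion protein.

I therefore can't give you one percentage while the shape is unmeasured. Explore it by holding the mean constant and comparing a narrow peak with mixtures containing up to half negatives, with expresser CVs between 35% and 150%. These are deliberately varied assumptions. Then label one dish to saturation with the impermeant dye, alongside parental cells, and measure every cell identified by a nuclear stain. Use that surface distribution to choose the dye concentration and estimate the trackable share.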